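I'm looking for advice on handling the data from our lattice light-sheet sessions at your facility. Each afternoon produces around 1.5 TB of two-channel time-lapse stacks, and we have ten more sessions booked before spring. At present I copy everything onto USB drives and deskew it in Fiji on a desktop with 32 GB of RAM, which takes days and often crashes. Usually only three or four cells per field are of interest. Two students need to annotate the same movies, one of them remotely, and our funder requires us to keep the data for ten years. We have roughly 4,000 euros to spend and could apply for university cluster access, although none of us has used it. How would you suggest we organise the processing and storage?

I'd crop before deskewing, process on the cluster, and keep the raw data on university storage. Ten more sessions means about 15 TB, but your few cells per field are probably a small fraction of that.

Apply for cluster access now, and ask research computing to help set up a direct transfer and your first batch job. Choose cells from maximum projections, allowing for their movement, then crop and deskew one time point at a time. The napari-lattice plugin suits this, while PetaKit5D is good for larger batches. Start with 64 GB of RAM per job, and check one movie against your Fiji result.

Save the crops as OME-Zarr, or use OMERO if your university runs it, so that both students can annotate the same movies through a browser. Keep each student's annotations separate.

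Archive losslessly compressed raw data with metadata and scripts in two locations, verifying checksums before wiping any USB drives. Cluster scratch space is not an archive. Get a ten-year quote first and reserve about 2,500 euros, asking your funder whether raw crops alone would suffice. Published datasets can go to the BioImage Archive free.

Spend the remainder on 128 GB of RAM, if the desktop takes it, and a 4 TB NVMe drive. That will also handle cropped movies if cluster access is slow to arrive.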